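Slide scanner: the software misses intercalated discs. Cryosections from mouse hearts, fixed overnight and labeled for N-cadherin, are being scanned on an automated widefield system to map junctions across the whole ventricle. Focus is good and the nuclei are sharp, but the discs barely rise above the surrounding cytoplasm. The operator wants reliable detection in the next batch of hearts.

The usual response is a longer exposure, which brightens the background along with the discs. Check the fixative instead. Overnight paraformaldehyde weakens this stain, and so do glyoxal recipes containing acetic acid, where even 0.8% can reduce contrast severalfold. Fix new hearts overnight at 4°C in plain 3% glyoxal, made from 7.5 mL of 40% stock and 92.5 mL of PBS. Omit both acid and ethanol. Evidence is limited, so first compare peak-to-valley intensity across discs against hearts given brief and overnight paraformaldehyde fixation.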